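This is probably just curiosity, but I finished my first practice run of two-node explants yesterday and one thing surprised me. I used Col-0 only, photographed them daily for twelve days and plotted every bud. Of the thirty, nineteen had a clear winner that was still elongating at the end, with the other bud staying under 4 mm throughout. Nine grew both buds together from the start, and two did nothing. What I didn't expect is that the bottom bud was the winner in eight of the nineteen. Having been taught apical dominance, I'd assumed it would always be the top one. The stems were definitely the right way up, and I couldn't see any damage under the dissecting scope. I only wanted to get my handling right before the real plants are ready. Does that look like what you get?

Yes, that looks like a normal Col-0 result. You expect a mixture of explants with one clear winner and others where both buds grow, and two inactive ones out of thirty is no cause for concern.

Bottom winners are well known in this assay too. Apical dominance describes a growing shoot tip inhibiting the buds below it, and you removed that tip. The two buds then compete, and either can suppress the other. The usual explanation is that whichever first establishes strong auxin export into the stem makes it harder for the other to do so. A small head start can therefore outweigh position, and your eleven to eight split is consistent with even odds.

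For the real experiment, I'd keep your handling as it is and add a few habits:

- Record both starting bud lengths and match them across genotypes, since size can influence which wins.
- Include Col-0 in every run, because the proportions shift between batches.
- Divide the longer branch's length by the sum of both, so that 0.5 means equal growth and 1 means complete dominance. Use your practice curves to choose a scoring day when the winners are still elongating.
- Decide now what counts as neither bud growing, and report those explants separately.

Keep taking the daily photographs, and you're ready to go.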